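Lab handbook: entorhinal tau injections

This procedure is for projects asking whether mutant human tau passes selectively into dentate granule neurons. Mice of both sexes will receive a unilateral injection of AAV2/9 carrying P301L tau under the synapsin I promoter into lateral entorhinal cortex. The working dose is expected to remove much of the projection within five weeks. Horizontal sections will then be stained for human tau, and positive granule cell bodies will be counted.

The working dose kills the projection, and that determines the control. As this pathway degenerates, even a harmless co-injected reporter appears in scattered granule neurons. Reporter alone stays within the pathway, so using it as the only control makes tau seem specially able to spread.

1. Include a group given 2 billion particles each of eGFP and tau vectors in one injection. This is the most important step, because it puts a bystander protein in the same dying pathway as tau.

2. Give another group 3 billion particles of eGFP vector alone. This shows the healthy terminal field and tests for damage from injection and vector. Its higher reporter dose does not make it a substitute for step 1.

3. At five weeks, score granule cell bodies for eGFP and human tau. Search several sections per mouse, because few cells are labeled.

4. Measure entorhinal neuron survival and terminal loss in the same animals. A treatment that preserves the pathway could reduce labeling without blocking propagation.

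5. Read the eGFP result first. Downstream eGFP accompanying degeneration reveals a nonspecific route. We suspect that vector escapes dying terminals and transduces granule cells, but uptake of leaked protein would look the same. If only tau appears, continue to step 6, since eGFP may be shorter-lived or harder to detect.

6. Before naming a mechanism or switching models, test labeled granule cells for transgene RNA by in situ hybridization. Transcripts point to vector transfer, which a vector-free model avoids. Their absence favors protein uptake only if weakly transduced neurons test positive. Uptake can itself be nonspecific, so a degenerating vector-free model still needs a bystander protein control.

7. Match the report to the control. If eGFP reaches granule neurons, state which proteins those cells contain, and do not count them as evidence of tau-specific propagation.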